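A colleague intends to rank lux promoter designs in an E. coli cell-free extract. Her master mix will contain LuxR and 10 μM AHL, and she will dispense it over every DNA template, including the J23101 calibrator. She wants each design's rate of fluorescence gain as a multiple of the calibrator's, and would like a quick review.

Each score comes from dividing two rates, so a slowed calibrator flatters every design. In living E. coli TOP10, strongly expressed LuxR plus AHL represses J23101, by around three quarters at 20 μM and less at ordinary doses. Extract may behave differently, but she would have to check before trusting a calibrator exposed to both.

It is simpler to avoid the combination. She should take AHL out of the master mix, add it only to the lux reactions, and divide every background-corrected rate by that of one calibrator given solvent alone.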